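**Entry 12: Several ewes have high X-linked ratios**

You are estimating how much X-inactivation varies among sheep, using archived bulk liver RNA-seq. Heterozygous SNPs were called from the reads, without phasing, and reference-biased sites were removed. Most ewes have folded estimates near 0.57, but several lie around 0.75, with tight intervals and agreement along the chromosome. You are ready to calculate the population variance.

Counting all these ewes as skewed could inflate both their individual ratios and the variance. Some archived samples are imbalanced on autosomes too, which tight intervals and bias filtering cannot exclude.

For every ewe, repeat the same variant calling, filtering and folded fit on the two autosomes closest to the X in size. Discard the sample if either estimate reaches 0.60. This cutoff is empirical, so confirm that your balanced autosomes fall between 0.50 and 0.60. Read the X values as approximate cell fractions, and calculate the variance, only for the ewes that remain.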